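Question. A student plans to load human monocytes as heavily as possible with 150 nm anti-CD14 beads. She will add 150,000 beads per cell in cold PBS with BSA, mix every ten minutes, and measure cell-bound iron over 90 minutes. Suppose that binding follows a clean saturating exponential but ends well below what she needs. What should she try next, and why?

Model answer. Poor contact through settling is an unlikely culprit, because the tube is mixed regularly. The weakness is that the supply is added once and counted only as a total. A process stops when either partner runs short, and the usable part of a supply may be far smaller than the total. A good fit cannot tell which partner ran short.

Possibly only a minority of her beads bind well. Her fitted maximum would then reflect their depletion, and she would underrate the monocytes.

One incubation can understate capacity two- to threefold despite a large excess of free beads. She should therefore incubate for 30 minutes at 4°C, pellet at 300 × g for 10 minutes, discard the liquid and add unused beads, taking parallel samples through one to five rounds. She should run antigen-negative cells alongside, since nonspecific binding accumulates. Capacity is the level at which another round adds nothing, which often takes three.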